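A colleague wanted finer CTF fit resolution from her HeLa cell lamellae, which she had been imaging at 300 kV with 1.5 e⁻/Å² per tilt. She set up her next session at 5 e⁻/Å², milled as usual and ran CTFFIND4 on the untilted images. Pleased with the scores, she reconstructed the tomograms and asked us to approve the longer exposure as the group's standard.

She judged success by the score, although her goal was fitted resolution. Within about 1–9 e⁻/Å², added dose makes untilted fits more confident without appreciably extending them. Their extent tracks local thickness, and her milling was unchanged. Before we approve anything, she should measure thickness in each tomogram and plot fitted resolution against it, using images untilted relative to the lamella and comparing doses only at equal thickness. She should then mill to the thickness her target requires. Because that relationship is correlational, she should confirm that thinner lamellae do fit further.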